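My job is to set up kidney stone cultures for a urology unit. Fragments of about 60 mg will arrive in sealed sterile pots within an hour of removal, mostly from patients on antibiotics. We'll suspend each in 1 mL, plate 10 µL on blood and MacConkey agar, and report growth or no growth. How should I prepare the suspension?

Death in transit is the obvious fear, but an hour is short for the usual urinary organisms.

More important is that the things I'm counting begin inside something dense. Poor passage through surrounding material can mimic absence. I recall that collecting ducts in living mouse kidneys seem silent when calcium dye is injected under the capsule, probably because so little arrives.

My traffic runs outward, from mineral to buffer, and coarse pieces would probably obstruct it. With survivors few and only 1% plated, I could send surgeons negative reports on colonized stones.

I'll choose bead beating. Near the limit of 100 CFU/mL, the crushing method can determine the report, and a quick hand grind may lose around a quarter of positives. The evidence is limited, but a single brief cycle seems to help release more than it harms survival. I'll start with metal beads in reinforced tubes for 15 seconds at about 8,000 rpm, using spare fragments to find the shortest run that makes a slurry on our instrument.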